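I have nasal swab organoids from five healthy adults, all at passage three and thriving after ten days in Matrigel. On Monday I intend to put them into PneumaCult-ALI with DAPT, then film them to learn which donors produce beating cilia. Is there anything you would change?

Monday's switch could make good donors look unable to form cilia. Unlike lung organoids, nasal organoids usually remain solid, and solid ones show little beating.

First open their lumens with four days in growth-factor-free Advanced DMEM/F-12, adding only 1% each of HEPES, GlutaMAX and penicillin/streptomycin and refreshing halfway. Check that the cavities have enlarged, then give complete PneumaCult-ALI with 10 µM DAPT on alternate days. Score every organoid for beating 6–10 days later.

Labs differ on the benefit, so test it by keeping one well per donor on your original schedule.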